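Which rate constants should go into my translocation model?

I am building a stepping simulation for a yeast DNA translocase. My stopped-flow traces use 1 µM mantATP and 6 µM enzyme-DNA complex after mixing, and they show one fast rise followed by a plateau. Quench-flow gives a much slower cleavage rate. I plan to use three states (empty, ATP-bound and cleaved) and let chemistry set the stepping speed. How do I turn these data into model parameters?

Your plateau stays flat while the nucleotide is being cleaved, yet you give no affinity for mantADP. If that product dissociates, it dims, which can offset a rise from a conformational change. When that change limits cleavage and release is fast, both signals share one rate. Your model could therefore omit a state and assign its rate to chemistry.

Before fixing the scheme, mix labeled diphosphate with enzyme-DNA at several concentrations. Fit kobs = kon[diphosphate] + koff, confirm koff with an unlabeled ADP chase, and take Kd = koff/kon. The fraction retained is about [E]/([E] + Kd), so at your concentration a Kd of 6 µM would leave half the product free.

Repeat the turnover with an analog whose diphosphate Kd is well below your enzyme concentration, provided its triphosphate binds quickly and is cleaved. If a slow phase emerges, test identically labeled ATPγS, checking that it stays intact. A persisting phase whose rate saturates with enzyme supports adding a state before cleavage. Take all model rates from one analog, since labels can alter them.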